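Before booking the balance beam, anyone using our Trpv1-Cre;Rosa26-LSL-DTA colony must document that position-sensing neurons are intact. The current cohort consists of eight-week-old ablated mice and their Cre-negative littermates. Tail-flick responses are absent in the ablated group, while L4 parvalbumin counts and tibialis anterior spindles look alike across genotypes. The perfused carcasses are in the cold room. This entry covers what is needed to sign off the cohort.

Signing off now could certify mice that lack part of their trunk proprioception. Trpv1-Cre recombines before birth in proprioceptors supplying back muscles. Killing half of all back-type cells would lower lumbar counts by only about 5%, but thoracic counts by about 30%, with leg spindles unchanged.

Compare the genotypes as follows.

1. Count parvalbumin/Runx3 neurons per ganglion at T6-T9 and L3-L4 separately, because pooling dilutes thoracic loss.
2. Label erector spinae and tibialis anterior for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions, since percentages overlook spindles that never formed.
3. Count VGLUT1 boutons on ChAT-positive cell bodies and proximal dendrites in thoracic and lumbar cord. Keep the median and lateral motor columns apart, because they drive back and limb muscles respectively.
4. Measure the labeled fraction of proprioceptors at each level in a reporter cross, because how many this ablation kills is not established.

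Sign off only if the back measures are also preserved. Otherwise, beam deficits may partly reflect lost trunk feedback.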